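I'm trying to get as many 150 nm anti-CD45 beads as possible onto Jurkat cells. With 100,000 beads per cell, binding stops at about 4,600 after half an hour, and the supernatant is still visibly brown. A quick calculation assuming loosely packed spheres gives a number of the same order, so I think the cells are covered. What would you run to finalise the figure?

Test whether fresh beads raise it. A first plateau can be only half of capacity, possibly because the few beads that bind well are gone. A brown supernatant cannot exclude that, and packing estimates vary severalfold with their assumptions.

Start parallel tubes with a million cells each in 100 µL of cold PBS plus BSA. Give your usual dose for 30 minutes at 4°C, gently mixing every 10 minutes. Pellet for 10 minutes at 300 × g, discard the old suspension, and resuspend with new beads. End tubes after one to five rounds, spin-wash twice, and read iron against bead standards containing cells. Your maximum is where successive rounds stop adding beads, and three is a reasonable first guess.

Carry CD45-negative cells along to track the growing background. The evidence comes from few products and doesn't cleanly separate replacement from extra dose and time, so add one uninterrupted incubation matching both totals. Unless the later rounds add nothing, describe 4,600 only as the apparent plateau at 100,000 beads per cell.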